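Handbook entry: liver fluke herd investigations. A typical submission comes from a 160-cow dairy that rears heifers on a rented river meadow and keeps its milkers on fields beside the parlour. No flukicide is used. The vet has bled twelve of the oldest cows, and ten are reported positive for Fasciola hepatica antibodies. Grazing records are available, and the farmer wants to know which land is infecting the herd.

1. Do not blame the parlour fields yet. A few flukes surviving from heifer grazing can apparently keep many untreated cows seropositive for years.

2. List each cohort's pastures and treatments, including dry periods, because any untreated exposure could explain these results.

3. Before turnout, bleed second-season heifers, first-lactation cows and the oldest cows. Report S/P% (100 × corrected sample optical density ÷ corrected positive control optical density), because a bare positive hides the level.

4. Add coproantigen tests or egg counts for cows. These show live flukes, though not when they arrived.

5. Plot results against age. Modest, declining antibodies with few eggs suggest persistence. Consistently high antibodies, strong coproantigen and several shedders suggest reinfection.

6. Follow seronegative cows on the parlour fields, because these patterns rest on limited evidence and have no validated threshold. Repeat serology at housing, and test faeces in winter or spring, since antigen and eggs appear later. Seroconversion implicates those fields once other exposures are excluded.

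7. Target heifers if only they acquire infection, and include cows if adults do too.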